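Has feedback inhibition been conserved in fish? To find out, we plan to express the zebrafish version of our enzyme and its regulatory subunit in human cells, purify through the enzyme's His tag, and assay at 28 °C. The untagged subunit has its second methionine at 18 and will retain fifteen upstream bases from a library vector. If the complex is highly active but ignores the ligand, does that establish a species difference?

Not yet, because your gene brings neighbouring DNA from its previous home, and its product is never selected for completeness. That combination can deliver a protein missing its first residues, probably through a downstream start, with no obvious trouble in purification.

If the library bases favour methionine 18, you could lose an inhibitory terminus. High, unresponsive activity would then be credited to evolution when cloning caused it.

This is only a suspicion for your subunit, but remnants can apparently make a truncated, nonregulating form the majority product. Delete the fifteen bases, supply a Kozak element and retain the native second residue. Also express a subunit deliberately started at 18. Require a single band about 1.9 kDa above it, then titrate ligand against both complexes and enzyme alone. If all three behave alike, confirm the terminus by mass spectrometry before claiming a species difference.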